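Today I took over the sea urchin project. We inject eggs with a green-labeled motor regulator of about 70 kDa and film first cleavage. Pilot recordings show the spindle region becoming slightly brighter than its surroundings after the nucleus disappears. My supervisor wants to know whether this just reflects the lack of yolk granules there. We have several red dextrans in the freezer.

I need a marker of accessible space, and I cannot assume those dextrans provide one. In C. elegans embryos, dextran accumulates around the spindle after envelope breakdown, while polyethylene glycol (PEG) and free fluorescent proteins do not. Missing organelles therefore cannot simply be assumed to explain a bright dextran signal. Agreement among our sizes would not reassure me either, because different sizes accumulate together in worms. Dividing by an enriched marker could cancel our whole effect.

I will start with nonreactive rhodamine-PEG, guessing at 20–40 kDa. The worm evidence is sparse, the mechanism is unknown, and urchin mitosis is fully open, so I must test it here. I want exclusion from the intact nucleus, followed by a spindle-to-cytoplasm ratio near one that agrees with free GFP in separate eggs. If PEG clearly overshoots, I will try another dye or polymer.

With a passing tracer, I will mask centrosomes and divide the regulator's spindle-to-cytoplasm ratio by PEG's at its plateau, reporting the uncorrected ratio too. An excess would support enrichment, leaving specific binding an open question.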